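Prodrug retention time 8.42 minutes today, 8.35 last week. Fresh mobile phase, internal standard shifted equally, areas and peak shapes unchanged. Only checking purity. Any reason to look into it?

No, that's normal variation. A shift of 0.07 minutes is less than 1%, and the internal standard moved with it, which points to the chromatography rather than the compound. A slight difference in organic content or pH in the fresh mobile phase would easily account for it.

With areas and peak shapes unchanged, go ahead with the purity check. Note the new mobile phase batch and use retention relative to the internal standard when comparing runs.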